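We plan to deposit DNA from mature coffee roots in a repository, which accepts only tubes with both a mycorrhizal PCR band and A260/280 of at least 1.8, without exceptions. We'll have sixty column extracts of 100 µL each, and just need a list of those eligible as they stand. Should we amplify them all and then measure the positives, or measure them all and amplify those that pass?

You might fear using up the deposit, but a few microlitres from 100 will hardly matter. Your second option does resemble a known trap, in which a quick screen eliminates real positives that look unpromising. Counting only visible organoids, for example, misses mammary progenitors whose clones are small. Similarly, soil-kit DNA from coffee roots can amplify with a ratio near 1.1, so some of your rejects may well be PCR-positive.

That does harm only if a rejected tube could have belonged in your answer. Your repository requires the ratio in its own right, so a tube at 1.1 is ineligible however bright its band. Both orders produce the same list.

Measure first, since it's quicker and cheaper. Blank with the elution buffer, set aside everything below 1.8, amplify the remainder alongside a no-template control, and list the tubes that give the expected band.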